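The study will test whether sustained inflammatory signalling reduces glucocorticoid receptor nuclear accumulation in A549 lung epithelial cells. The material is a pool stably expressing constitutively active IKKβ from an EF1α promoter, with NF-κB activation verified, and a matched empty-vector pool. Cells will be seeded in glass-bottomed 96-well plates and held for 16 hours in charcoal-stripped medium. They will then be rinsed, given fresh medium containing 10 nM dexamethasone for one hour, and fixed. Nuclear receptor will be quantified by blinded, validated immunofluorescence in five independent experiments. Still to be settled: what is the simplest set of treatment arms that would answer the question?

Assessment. Accumulation is a change from a starting level, so the first consideration is whether the two pools can be assumed to start alike. Sixteen hours in charcoal-stripped medium removes most steroid stimulation, but sustained IKKβ activity could still alter receptor abundance or its resting distribution. With dexamethasone arms alone, a lower nuclear signal might reflect a lower baseline, while a raised baseline might conceal a weakened response. Each pool therefore needs its own vehicle arm.

A second consideration is whether the hormone itself could disturb the inflammatory stimulus. A steroid-responsive promoter would make transgene expression depend on treatment, but EF1α is broadly constitutive, and one hour allows little turnover of existing kinase. Dexamethasone may begin to dampen NF-κB output, yet the cells will already have experienced prolonged signalling. With activation verified, an additional cytokine-treated arm would only introduce a different, more acute stimulus.

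Secreted factors also deserve thought, since the IKKβ pool will condition its medium overnight. The rinse and fresh medium give both pools the same extracellular conditions at dosing, and any lasting autocrine effect is part of the sustained signalling under test. Conditioned-medium or inhibitor arms would address mechanism, which lies beyond the present question. Likewise, a dose series or time course would describe an effect more fully, but 10 nM for one hour should give clear translocation without the large excess of ligand most likely to mask reduced sensitivity. The conclusion will apply to that exposure.

The study will therefore use four arms: empty-vector and active IKKβ pools, each given dexamethasone or matched vehicle after identical rinsing, with all four on every plate. The test is whether the dexamethasone-induced rise in nuclear receptor is smaller in the IKKβ pool, treating the five experiments as the replicates. Whole-cell receptor signal should be read from the same images, so that having less receptor is distinguished from redistributing it less effectively. Confidence is high that these arms are sufficient.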